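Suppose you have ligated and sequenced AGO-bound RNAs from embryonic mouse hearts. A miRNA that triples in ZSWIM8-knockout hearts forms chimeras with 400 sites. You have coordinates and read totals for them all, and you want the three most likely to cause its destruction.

1. Each read requires a transcript to be present, bound and ligated. Abundant ordinary targets can thus swamp triggers, so retain low-count sites.
2. Destruction usually requires extensive pairing that reshapes AGO. Hence, demand perfect seeds, post-seed mismatch runs of seven or fewer, and at least six adjacent pairs in the miRNA's terminal 13 nucleotides.
3. Selection should preserve both contacts, so each needs positive vertebrate phyloP.
4. The 3′ contact distinguishes triggers, so calculate its free energy separately and take the three most negative.

Laboratories' experiences differ, so confirm that this recovers recognized triggers.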